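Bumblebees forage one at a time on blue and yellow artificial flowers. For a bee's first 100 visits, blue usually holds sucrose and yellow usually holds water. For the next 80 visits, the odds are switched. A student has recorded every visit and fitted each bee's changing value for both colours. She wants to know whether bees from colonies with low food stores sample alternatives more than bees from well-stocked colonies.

Most people would first count visits to the lower-valued colour.

**1. Why can that count mislead?**

After the switch, the lower-valued colour is usually blue, which the bee has been visiting over and over. A bee with a stronger colour habit therefore scores higher without sampling any more.

**2. Can she fix it by starting the count once yellow's value overtakes blue's?**

She cannot. Habit may linger for dozens of choices after values have caught up. While yellow leads, every visit counted is a visit to blue, which is exactly what habit produces.

**3. What should she calculate?**

She should confirm each bee's original favourite, then measure lower-valued visits on the plateau before the switch, when habit favours the better colour. After the switch, she should divide each colour's visits while lower-valued by the opportunities to make them, reporting both denominators. Broadly increased sampling should appear in both phases. Extra blue visits after the switch alone suggest habit or slow relearning. This comparison is unvalidated, so she should check that it separates simulated habitual bees from simulated random ones on her schedule.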